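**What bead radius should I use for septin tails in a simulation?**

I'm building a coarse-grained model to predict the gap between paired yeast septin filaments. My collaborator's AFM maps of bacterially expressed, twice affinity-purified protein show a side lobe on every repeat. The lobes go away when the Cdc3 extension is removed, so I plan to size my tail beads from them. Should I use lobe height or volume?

Use neither yet, because the lobes may include E. coli lipid, which would inflate your beads and distort the predicted gap. Imaging suggests, without chemical proof, that septins retain lipid despite detergent, salt and repeated chromatography. It would appear on every repeat and leave with the deleted extension.

Ask your collaborator for lipid and detergent mass spectrometry on chloroform–methanol extracts of both constructs and their buffer. If lipid appears, get new maps of intact protein after CHAPS washing and detergent removal. Meanwhile, size the beads from tail mass at about 1.2 nm³ per kDa.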